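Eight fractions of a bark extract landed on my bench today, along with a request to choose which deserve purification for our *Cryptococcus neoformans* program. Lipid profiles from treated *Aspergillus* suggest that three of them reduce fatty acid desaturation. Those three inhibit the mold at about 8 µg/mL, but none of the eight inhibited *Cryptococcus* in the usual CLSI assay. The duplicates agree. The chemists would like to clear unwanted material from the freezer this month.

What catches my eye is that fractions affecting membrane lipids failed against *Cryptococcus* in an assay run in air. This yeast encounters around 5% CO2 in the body, compared with 0.04% on those plates, and the higher level changes its membranes. A desaturation inhibitor can appear inert in air yet work in CO2. Matching duplicates cannot reassure me, since both had the same atmosphere. Nothing gets discarded until I have done the following.

1. I will make two plates per dilution series in RPMI 1640 containing 165 mM MOPS at pH 7, covering 0.125–64 µg/mL in doubling steps where solubility allows. Serum and Tween 80 stay out because they contribute fatty acids. Fluconazole will be my comparator.
2. I will seed both from a single suspension, giving 1,000 cells/mL in 200 µL per well, and apply gas-permeable membranes.
3. I will put one in air and the other in 5% CO2 for 72 hours. This is the essential comparison, so I must turn the CO2 incubator down from 37°C to hold both at 35°C.
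4. I will verify pH and healthy control growth, because CO2 itself slows some isolates. The minimum inhibitory concentration (MIC) is the lowest giving no visible growth, judged against untreated wells from that incubator.
5. I will calculate air MIC divided by CO2 MIC for each fraction and isolate, trusting repeatable values of at least four. If the air MIC is off scale, the ratio is only a lower bound.
6. I will cross active fractions with oleic acid in a checkerboard under CO2. Restored growth would support the pathway, though it would neither identify the target nor disqualify the fraction.

The chemists will get both MICs with their conditions. Fractions approaching their mold potency in CO2 go forward, and those negative in both settings move down the queue. The supporting evidence is narrow, the membrane explanation is unproven, and activity on a plate will not establish that anything treats an infection.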